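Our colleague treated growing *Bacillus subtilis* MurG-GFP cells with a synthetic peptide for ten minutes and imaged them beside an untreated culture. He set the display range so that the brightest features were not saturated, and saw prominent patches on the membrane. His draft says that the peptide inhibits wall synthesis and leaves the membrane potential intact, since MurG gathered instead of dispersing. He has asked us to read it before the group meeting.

The usual approach equates MurG patches with wall inhibition, but valinomycin also produces them, because depolarization draws MurG's fluid membrane domains together. Neither claim follows yet. He should brighten the display and examine the rest of each intact cell. Remaining small foci suggest depolarization, their loss suggests vancomycin-like lipid II binding, and cytosolic fluorescence suggests nisin-like damage. Evidence for these patterns is limited, so he should run those three drugs alongside. His conclusions should then depend on DiSC3(5) with GFP-MinD, and on whether unclustered GFP-MreB still moves along the membrane.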